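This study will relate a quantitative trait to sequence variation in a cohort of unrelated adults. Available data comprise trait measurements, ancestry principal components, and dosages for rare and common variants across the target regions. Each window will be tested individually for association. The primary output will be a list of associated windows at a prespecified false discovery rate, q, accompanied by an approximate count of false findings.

Selection will use sequential regression knockoffs. We will not rely on hidden Markov knockoffs, because with marginal p-values even 50-state models can exceed q, and restricting to common variants does not prevent this.

Following clustering of tightly linked variants, each dosage will be regressed on neighboring correlated variants outside its cluster and their previously generated knockoffs. Predictions plus permuted residuals will supply five jointly generated sets. All windows will be scored identically by ancestry-adjusted −log10(p), with margins defined as the largest score minus the median remaining score. We will select real winners at the minimum t satisfying (1 + K)/(5 × max(1, R)) ≤ q, where R and K count real and knockoff winners with margins of at least t.

Generator and score will be validated together on cohort genotypes, using 500 simulated traits with realistic causal effects. We will average the noncausal fraction of selected windows at several distance tolerances, treating empty selections as zero. If calibration holds, we will report q times the number selected. Otherwise, we will report the simulated rate.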